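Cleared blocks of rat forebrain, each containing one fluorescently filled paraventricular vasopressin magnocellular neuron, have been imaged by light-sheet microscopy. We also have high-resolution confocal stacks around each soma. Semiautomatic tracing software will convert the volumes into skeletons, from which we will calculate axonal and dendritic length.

The usual first move is to tag one axon and let the software label the remainder as dendrite. Because these cells can have several axon-like processes, that risks transferring axonal length to the dendrites. We will instead leave all branches untyped until their full trajectories are known, checking attachments in the confocal stacks. Independently arising axon-like fibers, collaterals and uncertain beaded branches will receive separate codes and counts. When a trace halts at a myelinated bundle, we will manually look for renewed signal along it and beyond, flagging any link as inferred.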